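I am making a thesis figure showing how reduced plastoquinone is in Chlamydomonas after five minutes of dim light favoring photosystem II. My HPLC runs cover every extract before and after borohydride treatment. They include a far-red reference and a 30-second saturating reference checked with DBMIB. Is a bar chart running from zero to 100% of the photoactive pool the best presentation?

Plot the reduced fraction of total plastoquinone first: F equals the plastoquinol signal before borohydride divided by the signal afterward. Draw both references as horizontal lines.

Your bars may pass the upper line. Brief saturation reduces roughly half the total, but five minutes of your light can reduce nearer two-thirds, probably through exchange with stored plastoquinone, though this is unconfirmed. DBMIB agreement does not make the reference a maximum.

Present 100 × (F − F_ox)/(F_red − F_ox) second, as an index allowed to exceed 100%, and investigate any excess with a time course.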